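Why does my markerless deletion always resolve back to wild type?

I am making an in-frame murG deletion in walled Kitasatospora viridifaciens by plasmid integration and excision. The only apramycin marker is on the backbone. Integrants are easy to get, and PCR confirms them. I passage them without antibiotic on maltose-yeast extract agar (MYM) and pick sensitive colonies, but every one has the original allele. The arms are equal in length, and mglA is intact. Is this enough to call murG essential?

No, because you have only shown that you cannot recover the deletion on MYM. Your integrants still have murG, and excision is when they lose it. New mutants can fail on MYM at that point, leaving only revertants, although MglA supports normal growth there in an established mutant. Do the excision on high-sucrose L-phase medium (LPMA).

1. Mix 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar. Autoclave, then bring to 25 mM magnesium chloride and 5% horse serum.
2. Streak your integrants on LPMA at 30°C. For fresh ones, mate on LPMA and overlay with apramycin (50 µg/mL) and nalidixic acid after around 20 hours, or transfer cells from standard mating agar if yields are low.
3. Passage without apramycin, and keep all purification and screening for sensitive colonies on LPMA. This is the decisive change. Give plates about a week and hold them for two, adjusting as needed.
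4. Repeat the excision on MYM alongside, preferably with a dispensable gene construct too, so you can tell a medium effect from a technical fault.
5. Genotype the sensitive colonies, as some will still be revertants. Use a sensitive PCR for the deleted region, because cells with multiple chromosomes can carry both alleles.
6. Put verified mutants on MYM without delay, since long exposure to sucrose can favour variants that grow without walls. At about seven days, compare hyphae and spores of independent clones with the parent.
7. Try low penicillin and ampicillin doses, using tetracycline as the control. Expect greater sensitivity to the first two despite normal looks.

The evidence is qualitative, for this gene and species only, so your side-by-side plates are the test for a markerless design. Sucrose might induce mglA, but that is untested, and osmotic protection, other ingredients or suppressors could be responsible.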